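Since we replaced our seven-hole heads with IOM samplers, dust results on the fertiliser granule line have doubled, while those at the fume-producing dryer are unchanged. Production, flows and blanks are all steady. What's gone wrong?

Probably nothing has gone wrong. The IOM generally collects coarse dust more efficiently than the seven-hole head, and its cassette is weighed whole, so it includes wall deposits that the old method left out. Both heads collect fine fume about equally well, which explains the unchanged dryer results. Doubling is a larger difference than usual, but is credible for very coarse dust.

There are three contributions worth separating, in order of likelihood.

1. You are now measuring inhalable dust that was previously missed. If so, keep the IOM results and mark the change of method on your trend charts, because the older figures probably understated exposure.

2. Granules or fragments are being thrown or falling into the IOM's open 15 mm inlet. A single 2 mm granule weighs several milligrams, enough to distort a whole shift. Look for loose grains and erratic high results, mount the head facing outwards on the upper chest, and flag and repeat affected samples.

3. The collected fertiliser is holding moisture, which clean blanks won't reveal. This is more likely if your conditioning routine changed with the heads. Dry loaded cassettes and blanks to constant weight in a desiccator at room temperature, avoiding heat because some fertilisers decompose.

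The quickest check is to inspect a few loaded cassettes under a hand lens, then desiccate and reweigh them. After that, run both heads side by side at 2 L/min on granule line workers for six to ten shifts, swapping shoulders. On some IOM samples, weigh the filter separately as well as the whole cassette, having tared both. If the filter alone comes close to the seven-hole result, wall deposits explain most of the gap. If flying granules prove unavoidable, try a Button sampler at 4 L/min, whose perforated screen keeps them out.

Unless those checks show an artefact, compare the new results with your inhalable dust limit and review enclosure and extraction at transfer points, screens and bagging.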